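Water spreads perfectly over a hydrogel implant carrying a thick layer of water-loving polymer, yet that implant can scar worse than a bare one. A very short coating can prevent scarring while hardly changing wetting. The probable trouble is roughness from letting the chains grow unchecked.

I also read about expanding yeast gene arrays by nicking each flank. Pairing two powerful guides can add fewer repeats than pairing a powerful guide with a modest one, possibly because simultaneous breaks spoil repair. In both papers' subjects, the most forceful choice overshoots.

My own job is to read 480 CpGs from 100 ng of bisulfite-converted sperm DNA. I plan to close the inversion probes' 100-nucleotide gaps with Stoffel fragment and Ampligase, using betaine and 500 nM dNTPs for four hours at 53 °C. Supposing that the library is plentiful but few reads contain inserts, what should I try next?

My instinct would be to add nucleotide, since I am below the polymerase's Km. But that resembles growing longer chains or choosing stronger guides, and library concentration could flatter me as wetting does, because empty circles count towards it. I might lose more inserts and abandon a workable panel. The yeast remedy of unequal strengths has no counterpart here, so I take only the hint to ease off.

More dNTP can reduce inserts in this capture, though the cause is unproven and other labs' results are mixed. I will try 5–50 nM for 16 hours at 50 °C, checking it in a sequenced grid of 5, 50 and 500 nM at 50 and 53 °C. I will choose by insert fraction, then coverage, and expect perhaps 240 usable targets without rebalancing.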